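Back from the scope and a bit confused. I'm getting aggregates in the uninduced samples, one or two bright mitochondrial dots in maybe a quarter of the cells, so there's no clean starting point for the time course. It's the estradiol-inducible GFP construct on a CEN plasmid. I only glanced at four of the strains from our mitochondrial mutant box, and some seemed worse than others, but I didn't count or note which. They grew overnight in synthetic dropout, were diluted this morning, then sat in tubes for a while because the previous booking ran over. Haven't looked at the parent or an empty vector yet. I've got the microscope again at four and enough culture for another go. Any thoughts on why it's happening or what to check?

The likeliest cause is leaky expression, with overnight growth giving the reporter time to accumulate. CEN plasmids vary in copy number, which could explain why only some cells have dots. Next is stress from sitting in tubes, since settled cells run short of oxygen and their mitochondria can fragment into bright spots. Some mutants may also aggregate the reporter more readily, or import it poorly, but you can't tell that yet.

Use the four o'clock session to separate these.

1. Dilute the cultures now into fresh, warm dropout at an OD600 of about 0.1 to 0.2, and keep them shaking at 30 °C until you mount them. Use medium and flasks that have never seen estradiol.

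2. Leave a portion of one culture standing as it did this morning. More dots there than in the shaken portion implicates the wait, although existing aggregates may not clear by four.

3. Add the parent with the reporter and an empty vector or plasmid-free control, if any are growing. Dots without GFP mean autofluorescence, which often shows in the red channel too. Dots in the reporter-carrying parent point to the construct, while dots only in mutants suggest a strain effect.

4. Induce one portion with your usual dose as a positive control. Take z-stacks at identical settings, record each strain, and count about 100 cells per sample, choosing fields in brightfield. A mitochondrial stain will help distinguish a focus within a tubule from a small round mitochondrion.

If shaken cells are clean, go ahead with the time course. Otherwise, start tonight from fresh colonies, diluted enough to stay below OD600 0.5 until morning, and include any missing controls. An anti-GFP blot of uninduced cells can confirm leak.

For persistent leak, integrate a single copy of the reporter and screen several clones, or lower the expression of the estradiol-responsive activator. Meanwhile, you can follow cells that are dot-free at time zero, reporting the excluded fraction for each strain.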